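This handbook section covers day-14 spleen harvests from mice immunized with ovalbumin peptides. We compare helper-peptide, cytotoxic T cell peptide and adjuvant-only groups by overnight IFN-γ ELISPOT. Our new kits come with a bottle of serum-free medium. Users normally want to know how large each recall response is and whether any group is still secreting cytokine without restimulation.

1. Default to base RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids, and standard pyruvate and penicillin-streptomycin for cells, dilutions and wells. Splenocytes need no serum, albumin or substitute for assays up to 24 hours.
2. Before adopting the kit medium, split every animal's cells between it and RPMI. Its ingredients may stimulate just one immunization group, imitating activation in vivo while the others stay clean. Evidence is slim, so test locally.
3. Plate 400,000 cells per well in each medium with no peptide, irrelevant peptide or matching peptide (20 µg/mL) to establish specificity.
4. Freeze spare cells. Retest them in both media, since thawing can itself change counts.
5. Compare background and recall (matching minus no-peptide spots) per animal, because subtraction alone can conceal real responders.
6. If RPMI removes background but preserves recall, report medium dependence and use RPMI throughout. If both disappear, check viability and a positive control. Background in both media makes activation in vivo more plausible but does not prove it.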